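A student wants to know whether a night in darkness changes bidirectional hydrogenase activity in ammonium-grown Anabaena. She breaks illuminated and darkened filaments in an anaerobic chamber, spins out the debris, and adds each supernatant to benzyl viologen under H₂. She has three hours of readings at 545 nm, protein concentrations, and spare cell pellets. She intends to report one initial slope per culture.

**1. What would those slopes get wrong?**

They could understate activity, perhaps by half. Untreated extract can stall within about half an hour even in a chamber, possibly because of small inhibitors or residual oxygen. Initial slopes can also capture a lag.

**2. How should she process the spare pellets?**

She should desalt each cleared extract anoxically, then add fresh reduced glutathione to 2.5 mM while adjusting protein, measured after desalting, to 0.5 mg/mL. Desalting raises the rate, and the thiol helps it last. She should mix one volume with ten of H₂-equilibrated buffer at 30°C, giving 1 mM viologen, and read for 200 minutes. Her report should give blank-corrected rates per milligram for the first half hour, the steepest half hour, and minutes 120–150.

**3. How can she tell whether this helps in Anabaena?**

The evidence comes from one species, so she should divide an extract into untreated, desalted, and desalted-plus-glutathione portions and compare their traces. Neither thiol alone nor hydrogenase-free extract should color the dye.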